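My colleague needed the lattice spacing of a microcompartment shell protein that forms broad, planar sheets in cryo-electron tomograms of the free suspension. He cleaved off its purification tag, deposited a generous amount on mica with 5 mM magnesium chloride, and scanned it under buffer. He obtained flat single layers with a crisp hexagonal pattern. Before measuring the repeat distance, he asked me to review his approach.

His preparation suits the job. Binding untagged protein with magnesium and heavy loading is a concern when a sheet might be curved, since direct contact with mica can press that shape out. In that case I would keep a short histidine tag as a flexible tether and image near pH 6.5 without magnesium.

These sheets are already planar in suspension, so there is no curvature for the mica to conceal. Firm adsorption also helps resolve the packing he wants. He should go ahead, measuring across several repeats along each lattice direction and dividing by the number of repeats.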